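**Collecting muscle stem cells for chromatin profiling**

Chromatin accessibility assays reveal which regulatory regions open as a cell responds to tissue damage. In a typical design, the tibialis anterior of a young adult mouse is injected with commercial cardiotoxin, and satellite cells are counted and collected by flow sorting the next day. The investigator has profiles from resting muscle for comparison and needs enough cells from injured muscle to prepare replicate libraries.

A hastily obtained profile may present a depleted, lagging population as the normal early response. Cardiotoxin, like barium chloride, destroys satellite cells along with fibres, and a larger injection both increases the loss and delays division. Because these differences disappear later, a protocol that gives reliable regeneration can still be unsuitable for a next-day harvest.

The most important precaution is to inject 10 µL in preference to 50 µL, holding concentration constant across animals. Under anaesthesia with analgesia, pass a 30-gauge needle along the muscle and empty the microsyringe over about ten seconds while withdrawing. Pause before removing it.

Substantial loss should still be expected. Count cells from a few injured and uninjured muscles at the intended harvest time, and confirm the depletion in Pax7-stained sections. The number of muscles to pool is the assay's cell requirement divided by a yield from the low end of that pilot. Inspect several levels for spared tissue, which adds resting chromatin to the sample.

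Evidence for the best volume is limited, so these checks should be repeated for other ages or muscles.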